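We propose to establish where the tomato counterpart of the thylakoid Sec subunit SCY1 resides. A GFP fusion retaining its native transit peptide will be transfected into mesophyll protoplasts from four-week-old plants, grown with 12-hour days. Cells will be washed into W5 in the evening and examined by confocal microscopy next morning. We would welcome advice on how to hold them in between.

The proposal will treat a protein's position at one moment as its home, although getting home takes several transport steps. A correct targeting signal cannot ensure that every step runs, and a queue is easily mistaken for a destination. One engineered NADPH sensor, for instance, carries a suitable mitochondrial signal yet stays in the cytosol unless its linker is shortened. Nobody knows why.

Here the vulnerable step is from stroma to thylakoid. A stall would have the authors reporting that tomato keeps this subunit in the stroma.

Arabidopsis SCY1-GFP stalls just there during the customary dark night, and reaches thylakoids in light, probably because illumination strengthens the proton motive force. For tomato this is only a suspicion, so I recommend testing it. Reverse the plants' cycle so that incubation coincides with their day. Divide each transfection between growth lighting and darkness for 12 hours at 22 °C, including an inner envelope marker and running a soluble stromal control under both conditions. If the fusion joins chlorophyll only in light, while the control stays separate, assign its location from the lit cells. If the plates agree, either condition will serve.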